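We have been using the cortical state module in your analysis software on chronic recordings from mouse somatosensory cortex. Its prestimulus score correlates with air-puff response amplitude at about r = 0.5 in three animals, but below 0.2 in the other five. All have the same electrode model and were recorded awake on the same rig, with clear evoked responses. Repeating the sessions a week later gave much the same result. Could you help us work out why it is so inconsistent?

The likeliest cause is a difference in electrode depth or reference placement, since the result is stable within each animal. The same electrode model can end up in different layers, which changes both the slow activity and the size and polarity of the response. Compare evoked waveforms and prestimulus spectra across the eight mice. If you have laminar contacts, use the earliest current sink to choose a matching contact near layer 4, and see whether a local bipolar reference helps.

Next, the five may simply vary less in state, as a consistently alert mouse gives the score little to predict. Plot amplitude against score for each animal on common axes, without per-animal normalization. Similar slopes over a narrower range suggest nothing is wrong. A curved relationship calls for a nonlinear fit.

Also check the score's frequency band. The conventional ratio of 1 to 5 Hz over 1 to 50 Hz power suits anesthesia, but waking states differ up to about 20 Hz, so it may miss useful variation in some mice. Try a 1 to 27 Hz numerator, then cross-validate upper limits from 5 to at least 40 Hz in each animal's first session and test on its second.

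Another possibility is noise in either measure. Check for movement artifacts on high-scoring trials, and measure amplitude in a short fixed window around each animal's first peak. Also confirm that the scoring window and any filtering exclude the response, which could inflate the three good correlations.

If none of this separates the groups, fit each animal individually, adding whisking or running if recorded, and validate on its second session. Those scatterplots, your settings and a few raw trials from one strong and one weak animal would be the most useful things to send us.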